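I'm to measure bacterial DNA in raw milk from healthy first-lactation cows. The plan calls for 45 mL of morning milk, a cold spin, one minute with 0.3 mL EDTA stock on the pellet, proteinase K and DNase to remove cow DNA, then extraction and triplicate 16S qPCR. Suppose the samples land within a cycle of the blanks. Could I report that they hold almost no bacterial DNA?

A near-negative depends on how much signal the preparation preserves, and this one tries to loosen a solid only after making it. Having enough reagent doesn't guarantee that a compacted mass will disperse in the time allowed.

My solid would be clotted casein, whose remnants probably impede proteinase K. This route gives three- to fourfold less signal than treating the milk first, though the size is less certain in very clean milk. My blanks contain no casein and escape the penalty, so I could dismiss a real signal as background.

I'll move EDTA ahead of the first spin, using 3 mL of 0.5 M stock at pH 8.0 and 2 mL TE per 45 mL. That should prevent clotting and bring the milk's signal forward by about 1.6–2 cycles. I'll inspect the pellets and check template dilutions for inhibition before calling any sample indistinguishable from the blanks.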